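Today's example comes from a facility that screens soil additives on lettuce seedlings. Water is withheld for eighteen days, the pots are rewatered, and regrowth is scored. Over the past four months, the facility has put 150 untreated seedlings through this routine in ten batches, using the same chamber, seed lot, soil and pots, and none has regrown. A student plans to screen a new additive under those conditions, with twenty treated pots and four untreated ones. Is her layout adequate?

She should go ahead as planned, assigning pots at random and treating substantial regrowth as evidence that the additive helps.

When would a small control group mislead her? It would do so if the drought's deadliness were borrowed from a report on a plant or two in somebody else's chamber. Untreated survival might then be considerable, and ordinary survivors would be mistaken for rescued ones.

Here, however, the baseline comes from many recent plants in her own setup. When all n have died, the one-sided 95% upper bound on survival is 1 − 0.05^(1/n), and for 150 that is about 2%. Even at that bound, an inert additive would leave, on average, fewer than one survivor among twenty. Several survivors would be hard to explain by chance, so enlarging the control group would buy little.

Her four untreated pots serve to check that this batch behaves like the others. Provided they die as usual, she can report her counts alongside the facility's record and the injury scores she chose in advance.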